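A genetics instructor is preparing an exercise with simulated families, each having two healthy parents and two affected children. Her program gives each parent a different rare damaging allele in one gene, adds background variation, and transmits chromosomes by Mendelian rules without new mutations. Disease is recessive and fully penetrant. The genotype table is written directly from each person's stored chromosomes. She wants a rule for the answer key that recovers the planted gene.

An affected child receives one damaged copy from each parent. At the two planted sites, both children are therefore heterozygous, while the father carries only one variant and the mother only the other.

A filter demanding this pattern succeeds if both parental alleles appear in the table. Let each be omitted independently with probability m. A true pair seen in the children then survives with probability (1 − m)², giving a loss of about 2m when m is small.

When genotypes are inferred from sequencing reads, m exceeds zero, particularly near repeats. That is the reason to select on real siblings first and examine parental alignments before rejecting anything. Here, however, the table is copied from the chromosomes themselves. No calling takes place, so m = 0 and the survival probability is exactly 1.

The ordinary rule is thus correct. Keep genes where both children share two rare damaging heterozygous variants, one present only in the father and one only in the mother. Background pairs may occasionally qualify too, but the planted pair always will.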